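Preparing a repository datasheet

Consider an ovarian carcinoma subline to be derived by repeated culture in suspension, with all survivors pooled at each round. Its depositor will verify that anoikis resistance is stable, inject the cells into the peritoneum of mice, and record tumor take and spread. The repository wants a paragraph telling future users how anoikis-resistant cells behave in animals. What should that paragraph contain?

Tumors arise from whichever injected cells survive and multiply, and these need not be the majority. A selected pool can retain many cells genetically like its parent, even when its trait lasts for months. In invasion-selected MDA-MB-231, such cells produce almost all the tumors, while the enriched near-tetraploid cells, possibly poor tumor formers in themselves, usually become undetectable. An ovarian subline in the peritoneum may or may not follow suit, and take rates alone could mislead everyone who orders it.

First find a marker that separates enriched from parental-like cells, such as a difference in ploidy or copy number. Measure the two shares in an aliquot of the injected batch. Then measure them separately in every deposit to be described, excluding mouse cells. List these shares beside the growth data, and attribute each deposit only to the populations found in it.

If the datasheet is due before composition can be measured, describe resistance as a property of the cultured pool, list any tumors under the subline's name, and state that the cells responsible were not identified.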